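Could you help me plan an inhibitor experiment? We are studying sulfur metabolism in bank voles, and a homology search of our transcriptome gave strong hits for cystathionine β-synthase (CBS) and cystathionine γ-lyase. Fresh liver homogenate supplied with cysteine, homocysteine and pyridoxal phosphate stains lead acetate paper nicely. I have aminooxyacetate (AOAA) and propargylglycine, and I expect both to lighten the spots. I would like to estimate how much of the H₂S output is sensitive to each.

Your expectation is reasonable. I would question it for a bacterial culture, where a CBS hit often turns out to be CysK or CysM. These cysteine synthases consume sulfide, and AOAA can raise H₂S, apparently by blocking them. Your material is mammalian liver, which has a true CBS and no O-acetylserine-dependent cysteine synthase. The standard inhibition design applies.

1. Prepare each animal's homogenate on ice and adjust all samples to the same protein concentration. Treat animals as the biological replicates.
2. Run a short protein dilution series and time course. Pick conditions that give a clear, unsaturated spot whose intensity scales with the amount of homogenate.
3. Divide each homogenate among vehicle, an AOAA dilution series, a propargylglycine dilution series, and both inhibitors together. Include boiled homogenate with substrates as the blank, since cysteine and pyridoxal phosphate can release some sulfide without enzymes.
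4. Give all wells an equal preincubation with inhibitor and the same amount of cofactor. Add the substrates, cover with lead acetate paper, seal, and incubate at 37 °C for your chosen time.
5. Scan the paper and convert spot intensities using sulfide standards. Confirm the main comparisons by zinc trapping and methylene blue. Prepare standards in a hood and collect the paper as lead waste.
6. After subtracting blanks, calculate the sensitive fraction for each animal as 1 − (treated output / vehicle output). Plot it against dose and report the mean with its uncertainty.

You can read lighter spots as reduced production. Label the results "AOAA-sensitive" and "propargylglycine-sensitive," and do not add the two fractions together, because AOAA also inhibits the γ-lyase. The combined treatment will show how much of the output left by propargylglycine is still sensitive to AOAA.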